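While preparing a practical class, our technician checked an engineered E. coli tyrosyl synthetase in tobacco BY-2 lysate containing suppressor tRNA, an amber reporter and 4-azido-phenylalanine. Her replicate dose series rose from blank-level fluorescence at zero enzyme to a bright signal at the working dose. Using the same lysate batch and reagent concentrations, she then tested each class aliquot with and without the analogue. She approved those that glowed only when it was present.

Her approvals are sound. Dependence on azido-phenylalanine becomes misleading when the lysate charges the suppressor tRNA without help, as BY-2 apparently can, because inactive aliquots then glow too. However, her zero-dose wells contained both analogue and tRNA and read the same as the blank. That route contributes nothing detectable under these conditions, so the ordinary comparison is enough. She can subtract each aliquot's minus-analogue reading from its plus-analogue reading, accept a clear and repeatable increase as activity, and hand out the tubes as planned.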